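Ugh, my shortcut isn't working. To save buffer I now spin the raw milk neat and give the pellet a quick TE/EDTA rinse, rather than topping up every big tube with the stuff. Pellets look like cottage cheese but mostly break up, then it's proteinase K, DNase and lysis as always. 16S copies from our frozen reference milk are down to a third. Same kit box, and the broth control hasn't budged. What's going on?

Moving the EDTA to after the spin is very likely the cause, and can account for a drop that size. That cottage cheese is almost certainly casein. Topping up with TE/EDTA was pulling calcium out of the micelles so that they fell apart before the spin. Spun neat, they pellet with the bacteria, and a quick rinse only breaks the curd into smaller bits. Broth has no casein, so that control wouldn't notice.

There are three plausible ways you're losing copies, and they may act together:

- Leftover casein probably hampers proteinase K during host removal. Cells trapped in curd may also be discarded with the rinse or escape lysis, while the extra protein overloads the kit. Dissolve the casein before the first spin.
- More cells stay in the cream or supernatant of undiluted milk. Restoring the dilution or spinning longer should help with that loss.
- Protein or calcium carries through and inhibits the qPCR. Diluting or cleaning up the extract fixes that.

Run an existing extract neat and at 1:10 first. A gap clearly under 3.3 cycles means inhibition, while a normal one points to lost DNA.

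You can probably still save buffer by adding concentrated EDTA directly to the milk. Use 1 mL of 0.5 M EDTA, pH 8, per 9 mL, and mix for 10 minutes before spinning. To save EDTA itself, use 3 mL of that stock plus 2 mL TE per 45 mL of milk, giving 30 mM. Ordinary TE has only 1 mM EDTA, far too little on its own. Either way, wash in EDTA-free buffer afterwards so the DNase still works. Don't count on a stronger pellet rinse, since signal can stay low even with ample EDTA. Whether a long soak does better is uncertain.

Compare the old method, your shortcut and the concentrated version in triplicate from one thaw of reference milk. You want a small, smooth pellet and your old copy numbers. If only the original delivers, go back to topping up. If that is low too, try another reference aliquot, since freeze-damaged cells lose their DNA to DNase.

Flag any samples already prepped with the shortcut rather than multiplying by three, because the loss will vary between milks. Keep the EDTA order fixed from here, as switching can mimic a change in bacterial load.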